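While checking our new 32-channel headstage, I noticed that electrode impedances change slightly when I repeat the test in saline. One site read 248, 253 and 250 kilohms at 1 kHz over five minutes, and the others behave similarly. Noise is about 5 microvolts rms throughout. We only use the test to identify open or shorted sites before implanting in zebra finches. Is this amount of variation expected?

Yes, that is entirely normal. Your readings are within about 1% of 250 kilohms, which is very good repeatability. The interface between metal and saline shifts slightly with wetting and temperature, and the measurement has a little noise of its own. A steady 5 microvolts rms is also healthy for sites of that impedance.

The faults you are screening for are much larger. An open site typically reads several megohms or more, while a short to ground or reference reads far below its neighbors. For sites like yours, reasonable starting flags are above about 2 megohms or below about 50 kilohms, unless the manufacturer specifies otherwise. Two sites shorted together can be subtler, often reading about half the usual value each and showing nearly identical traces.

One sweep after a few minutes of soaking is enough. If a site reads high, dip the probe again and reseat the connector before writing it off, since a bubble or poor contact can mimic an open circuit. Save the values as a baseline, and expect them to rise in tissue.

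Rinse the probe with deionized water so salt doesn't dry on the sites, and go ahead with your usual implant preparation.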